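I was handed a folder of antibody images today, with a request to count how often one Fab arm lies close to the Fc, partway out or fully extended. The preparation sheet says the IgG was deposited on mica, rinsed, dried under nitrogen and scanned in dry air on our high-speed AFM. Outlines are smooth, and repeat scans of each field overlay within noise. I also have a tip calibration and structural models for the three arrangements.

An AFM builds its picture one line after another, so different rows record different moments. If a molecule is jiggling on a tether in liquid, each row catches a different pose and the border comes out ragged. A static template can then win by matching that border while putting the arm in the wrong place. For such data I would simulate the jiggle row by row, train a classifier and denoiser, and leave orientation until the state was settled.

Did anything move here? These antibodies were dried onto mica, and they stay put over entire repeat scans. Every row therefore sees the same pose, whatever the speed of the instrument, and a static simulation describes the measurement properly.

So I will use ordinary template matching. I will render the three arrangements with the calibrated tip at our pixel size, search over position and plausible orientation, and take the highest correlation for each molecule. After inspecting the residuals around the arms, I will report the counts as describing the dried sample.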